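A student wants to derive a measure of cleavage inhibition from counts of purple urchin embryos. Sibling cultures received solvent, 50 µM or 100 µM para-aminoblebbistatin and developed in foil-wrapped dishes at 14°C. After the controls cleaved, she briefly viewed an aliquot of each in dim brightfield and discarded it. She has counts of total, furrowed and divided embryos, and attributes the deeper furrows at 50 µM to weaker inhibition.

The foil and dim viewing mean that these counts reflect dose. Intense white light for 5–7 minutes can release this block and add divisions, but her embryos had no such exposure, so the ordinary derivation holds.

Of N embryos, Nc would normally divide, where c is the control fraction divided. If the drug stops a proportion I of those, the observed fraction is d = c(1 − I). Therefore, I = 1 − d/c. She should calculate this for each dose using completed divisions, since partial inhibition at 50 µM permits substantial furrowing.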